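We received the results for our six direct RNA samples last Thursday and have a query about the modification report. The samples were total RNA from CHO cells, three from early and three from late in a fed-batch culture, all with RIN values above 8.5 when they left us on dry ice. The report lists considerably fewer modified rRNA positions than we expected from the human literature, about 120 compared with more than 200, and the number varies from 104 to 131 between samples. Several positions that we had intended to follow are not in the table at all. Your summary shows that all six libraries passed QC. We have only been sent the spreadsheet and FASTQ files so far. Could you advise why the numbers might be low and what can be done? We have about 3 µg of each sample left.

The low count most likely reflects the analysis, so please keep your remaining RNA at -80 °C while we check. Passing library QC does not mean that every position could be assessed, and a missing position is not necessarily unmodified.

1. The analysis may cover only some modification types. The human total includes roughly 100 pseudouridines and 110 2'-O-methylations, and nanopore calling does not detect them all equally. If your missing sites are mostly one type, another model may recover them. Even sites with the same modification can differ in detectability, though this may not hold for your data. Please check each of your positions in the early samples, and treat any that are never called as undetermined.
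2. Sites may fall below coverage or confidence cutoffs, which would also explain the range of 104 to 131. If counts track rRNA depth, reviewing the cutoffs or sequencing further should help.
3. Human and hamster numbering differ, particularly in 28S, so your positions need mapping to a complete hamster rRNA reference. Most sites should be conserved.

Please send us your positions and the reference they came from. We will check the settings and send unfiltered coverage and modification estimates for each, with the alignments and available raw signal files, since FASTQ alone does not allow modifications to be called again. Until then, please avoid interpreting the totals as early versus late differences.

If key sites remain unresolved, 3 µg should cover both RiboMeth-seq for 2'-O-methylation and a targeted bisulfite assay for pseudouridine, or a repeat library if depth was the problem.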